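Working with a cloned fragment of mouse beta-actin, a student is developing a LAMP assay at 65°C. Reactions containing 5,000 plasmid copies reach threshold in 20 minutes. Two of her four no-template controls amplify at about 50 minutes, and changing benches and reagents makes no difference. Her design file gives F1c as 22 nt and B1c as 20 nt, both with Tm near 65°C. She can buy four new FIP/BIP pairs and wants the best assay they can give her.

Question 1. Which four pairs should she buy?

Answer. She should buy a series in which F1c and B1c both lose bases from their 5′ ends. Suitable targets for both stems are 17 nt (57°C), 15-16 nt (52°C), 14 nt (47°C) and 12 nt (40°C). Each Tm is a nearest-neighbor estimate for the stem in isolation and will vary by several degrees between programs. AT-rich stems may need to be longer. F2, B2 and the outer and loop primers stay as they are. The complete FIP and BIP need a particularly strict dimer check, as no other primers are as long or as abundant.

Question 2. Why is this better than four designs close to her present one?

Answer. Gains in speed or background often appear far below the conventional length, where minor variations never reach. Short stems probably remain effective because they pair within one molecule, and shorter primers may have fewer opportunities to misfold or prime on each other. Altering one stem alone may remove less background. Most of the series stays above 45°C, but the 12 nt pair earns its place because certain sets are clean only near or just below 40°C. Going down to about 10 nt is likely to cost speed.

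Question 3. How should she identify and verify the winner?

Answer. She should follow replicate positives and no-template controls for 90 minutes, adding her old pair only if space permits. Each pair is scored on its worst control. Minimal signal is best, followed by weak endpoint signal, amplification after 45 minutes and amplification before 45 minutes. The quickest pair in the best category wins, and it may be about two bases shorter than the quickest overall. All four must be run because results fluctuate with length. If none is clean, she needs a different target region.

The suggested ranges have not been widely tested, and the consequences for detection limit are unsettled. She should finish with about 20 negatives and a dilution series in her intended sample matrix. A gel helps too, since genuine product gives a ladder and spurious product usually smears.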